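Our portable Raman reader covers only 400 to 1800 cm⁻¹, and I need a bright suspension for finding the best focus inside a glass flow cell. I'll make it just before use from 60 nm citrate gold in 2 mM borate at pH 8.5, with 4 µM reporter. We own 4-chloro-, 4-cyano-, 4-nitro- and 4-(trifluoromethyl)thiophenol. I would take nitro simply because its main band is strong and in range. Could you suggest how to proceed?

Band position is enough to settle this. I would have stopped you if your shelf had offered amino, hydroxy or methoxy thiophenol, since those electron-rich reporters aggregate this gold however good their spectra look. Your four all carry electron-withdrawing groups, and each gives a dispersed suspension when used promptly under the conditions you describe. Stability gives you no reason to favour one.

Cyano's most distinctive band, at 2225 cm⁻¹, is beyond your reader's range. Chloro and trifluoromethyl would be usable, but the strong nitro band at 1336 cm⁻¹ is easy to follow on a live display.

Pipette 2 µL of 2 mM stock in acetonitrile into 1 mL of colloid at 2.6 × 10¹⁰ particles/mL. Vortex it, give it 5 min on the rotator, and centrifuge for 10 min at about 5,500 rpm, depending on your rotor. Redisperse in 1 mL of borate and fill the cell. Use nitro as you proposed, and lock the focus where its band is tallest.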